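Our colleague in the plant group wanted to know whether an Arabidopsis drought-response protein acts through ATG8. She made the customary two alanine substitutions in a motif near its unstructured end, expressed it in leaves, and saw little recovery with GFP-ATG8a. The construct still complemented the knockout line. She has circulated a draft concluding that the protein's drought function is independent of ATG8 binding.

**Review:** The conclusion outruns the data, because ATG8a is only one of nine Arabidopsis isoforms. In human cells, a double-alanine mutant can lose LC3B yet keep most of the six paralogs and remain functional. Similar residual binding could explain this complementation.

I recommend two main additions. First, make a companion mutant that removes the motif and its C-terminal flank, starting at −1 through +8 around the aromatic residue and adjusting for conservation and targeting signals. Second, compare both mutants with wild type across ATG8a through ATG8i, including free GFP. Divide each eluate signal by its input and captured bait. Reserve the term "binding-deficient" for a protein that consistently loses most binding to every isoform the wild type recognizes, while accumulating, localizing and turning over normally.

Then repeat complementation with both constructs. Should only the deletion fail, check its other activities and test whether lowering ATG8 levels weakens wild-type function. The suggested boundaries have a narrow basis and may not suit plants. If the existing mutant passes with all nine isoforms, her interpretation is much stronger.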